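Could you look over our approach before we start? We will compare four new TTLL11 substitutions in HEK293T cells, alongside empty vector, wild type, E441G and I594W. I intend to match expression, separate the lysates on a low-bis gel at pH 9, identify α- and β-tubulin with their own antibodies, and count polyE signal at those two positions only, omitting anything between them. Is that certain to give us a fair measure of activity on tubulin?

It is the right design, and your I594W lane will show whether it has worked on your gel. With that mutant, tubulin glutamylation drops markedly while an unidentified polyE band between the subunits remains. Your approach keeps that band from flattering weak variants, provided it is resolved. Read the blot in this order.

First, confirm comparable TTLL11 levels and align both tubulin images with the polyE image.

Second, look for weaker α and β signals and a surviving middle band in I594W. Some residual tubulin signal is fine. Should the lane look like wild type, revisit the assignments and expression.

Third, if you see no middle band, consider that it could be sitting on either subunit. Trust α and β only once you have seen both fade with I594W.

Fourth, inspect empty vector and E441G. An equally strong middle band there is ordinary background, whereas one that requires active enzyme will survive subtraction of those lanes. Keep it separate in either case, even if a tubulin antibody stains it.

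Once these checks pass, score your four substitutions on normalised α plus β.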